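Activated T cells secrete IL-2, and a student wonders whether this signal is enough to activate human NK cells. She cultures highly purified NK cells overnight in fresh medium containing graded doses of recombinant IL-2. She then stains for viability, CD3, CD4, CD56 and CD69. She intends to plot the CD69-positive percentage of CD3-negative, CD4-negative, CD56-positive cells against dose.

Question 1: When would this gate miss real NK cells?

Answer: It can miss them after culture with activated T cells, when they may acquire CD3 and stain weakly for CD4. NK cells should then be dyed before mixing and identified by that label.

Question 2: Does that apply to her wells?

Answer: It does not. Her IL-2 is recombinant, and there are no activated T cells to touch.

Question 3: How should she proceed?

Answer: She should apply her intended gate to live singlets and plot the dose response.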